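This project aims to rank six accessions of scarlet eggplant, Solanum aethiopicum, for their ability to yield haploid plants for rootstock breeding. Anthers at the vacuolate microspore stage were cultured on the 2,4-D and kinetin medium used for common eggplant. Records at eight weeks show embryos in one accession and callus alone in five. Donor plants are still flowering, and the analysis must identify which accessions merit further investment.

Counts like these arise from the combination of a genotype and an induction medium. In common eggplant, correctly staged anthers that merely callus on 2,4-D and kinetin can produce embryos directly on a different formulation. Ranking from one medium could therefore discard useful accessions. We will add a second before ranking. Its support comes from one eggplant family in one laboratory and season, so its value in this species must be checked.

**Cultures.** We will reconfirm the anther length richest in vacuolate microspores for each accession. Buds from young plants will be held at 4 °C for 24 hours and surface-sterilised. Each accession will contribute three replicates of 15 anthers, concave side down, to each medium:

- The existing medium has 12% sucrose and 5 mg/L each of 2,4-D and kinetin.
- The alternative has 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, without auxin.

Eight days of darkness at 35 °C will precede culture at 25 °C under 16 hours of diffuse light. After induction, transfers will be made every 15 days to R medium (4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin, 8 g/L agar). Cotyledonary embryos will go onto the alternative medium without zeatin riboside.

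**Scoring.** Inspection will begin in week one, with counts at one and two months. Callus and embryos will be separate outcomes. Filament callus will be excluded, and sample globular structures sectioned. Regenerants will undergo flow cytometry and genotyping at markers heterozygous in the donor, with under about 5% heterozygosity expected in doubled haploids.

**Decision.** Accessions will be ranked by normal embryos per plated anther on their better medium, omitting abnormal and albino structures. Those responding well to the existing medium will stay on it. Differences will be attributed to the whole formulation, since several ingredients change together.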